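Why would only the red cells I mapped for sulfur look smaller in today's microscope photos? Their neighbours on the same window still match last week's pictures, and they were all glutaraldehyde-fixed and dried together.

Most likely the beam shrank them. The low-energy X-rays typically used for sulfur are strongly absorbed and can drive off organic material, even from fixed, dried cells. Preparation or storage would have affected the neighbours too.

- This doesn't happen on every setup, so confirm it at a scan boundary, where a partly mapped cell should be affected mainly on its exposed side.
- To check your data, compare quick maps of an exposed cell and a fresh neighbour. Similar total sulfur suggests per-cell amounts are usable, but take dimensions from last week's photos.
- Next time, cut the dose perhaps five to tenfold with shorter dwell or attenuation, and focus on spare cells. Record any high-energy maps before sulfur, since aligning on a window landmark can't correct shrinkage. Collect several fast passes and sum only those before anything changes. If the cells still shrink, use a cryo stage.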